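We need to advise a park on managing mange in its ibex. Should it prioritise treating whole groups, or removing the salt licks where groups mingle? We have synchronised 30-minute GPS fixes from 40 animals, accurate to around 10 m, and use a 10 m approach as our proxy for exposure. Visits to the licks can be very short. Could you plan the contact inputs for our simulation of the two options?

Your choice depends on the balance of contact within and between groups, and interpolation can distort it. Separately fitted tracks reveal rare meetings, yet companions can lose more contacts than they gain, probably because smoothing shifts them apart. That could unfairly favour removing licks.

1. Fit a continuous-time movement model per ibex, predict every minute, and flag separations under 10 m.
2. Reduce these to one yes or no per half-hour, since minute totals are inflated by the extra steps. Accepting any flagged minute may still lose contacts, because neighbouring predictions share their offsets.
3. Above all, compare each pair's daily rate with its raw rate. Tally pairs that appear, vanish, rise and fall, within and between groups.
4. Map the new links to see whether they occur at licks.
5. Run the simulation with predicted rates, then with raw rates for the group-mates that declined. Repeat at 5 and 15 m.

If the preferred option changes, tell the park that these data do not settle it. Accuracy for cohesive groups is not established, so test it by thinning simulated tracks of animals travelling together.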